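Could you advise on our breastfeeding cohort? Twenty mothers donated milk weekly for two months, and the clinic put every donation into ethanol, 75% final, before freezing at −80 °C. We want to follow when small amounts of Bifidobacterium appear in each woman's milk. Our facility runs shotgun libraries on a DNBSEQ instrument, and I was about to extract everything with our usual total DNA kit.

Reads from milk are drawn roughly in proportion to DNA mass. A human cell holds over a thousand times as much DNA as a typical bacterium, so scarce organisms can drop out of a weekly series by chance. Lysing human cells and digesting their DNA improves the odds, and this can still succeed after ethanol storage.

I would make HostZERO your starting method. Collect the pellet from 4 mL at 16,000 × g, carefully aspirate the ethanol, and disperse it in 200 µL of PBS. Deplete first, bead beat afterwards, and request low-input libraries.

Nobody should assume full recovery, as the evidence covers just one species, and it is not yours. Use spare milk, with and without Bifidobacterium added ahead of preservation, to compare both extractions. Commit the cohort if BLAST-confirmed reads per million improve and clearly beat background. Multiply that rate by your depth in millions to predict target counts.

Finally, sequence reagent blanks throughout. Otherwise, Pseudomonadaceae from a kit could look like a change in a mother's milk.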